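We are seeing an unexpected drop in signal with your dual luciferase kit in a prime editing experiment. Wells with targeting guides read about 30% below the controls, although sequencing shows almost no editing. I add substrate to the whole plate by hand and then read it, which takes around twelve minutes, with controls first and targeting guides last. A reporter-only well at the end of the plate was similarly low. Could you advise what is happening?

The most likely cause is that the luminescence is fading while the plate is being read. Flash-type reagents can lose substantial signal over twelve minutes, so your targeting wells are measured at a disadvantage. The low reporter-only well and the sequencing both suggest that the 30% drop has little to do with editing. Normalization will not reliably correct this, because firefly and Renilla signals decay at different rates.

To confirm it, dispense one pooled control lysate into wells at the start, middle and end of a plate, add substrate as usual, and read immediately in reverse order. Rereading the first well at the end will also show the decay directly. If the low values follow reading time, I would make these changes:

1. Use injectors if available, with a 2 second delay and a 10 second read as a starting point for each luciferase. Otherwise, add reagent and read a few wells at a time, keeping the delay identical for both substrates.
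2. If you prefer whole-plate addition, switch to a glow-type dual assay. Wait the recommended time, usually at least ten minutes, and shorten the integration to 0.5 to 1 second per well.
3. Bring the plate and reagents to room temperature first, since warming or cooling during the read also causes drift.
4. Spread controls and targeting guides across the plate, with pooled lysate in every row to reveal any remaining trend.

If the pooled lysate reads evenly, look for uneven seeding, transfection or edge evaporation in the culture plate. Master mixes and filling the outer wells with PBS should help. If it reads low at the same positions in either direction, check your pipetting and the reader's plate settings.

I would not rank the guides from this run. Any leftover frozen lysate can be assayed again with fresh reagent, and you should expect the gap to largely disappear, leaving low editing efficiency as the next thing to address.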